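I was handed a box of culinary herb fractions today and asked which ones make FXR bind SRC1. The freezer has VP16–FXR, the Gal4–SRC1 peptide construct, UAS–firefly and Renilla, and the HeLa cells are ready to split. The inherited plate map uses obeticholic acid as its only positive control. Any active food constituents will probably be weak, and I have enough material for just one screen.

My main worry is false negatives. Nothing in this mix supplies RXR. I could argue that Gal4 makes it unnecessary, but that only accounts for DNA binding, and FXR may also need its partner to hold a coactivator. With too little RXR, obeticholic acid could give a small signal while weaker agonists give none. I would pass the plate and discard the very fractions I want.

Before thawing any samples, I will set up plain RXRα plasmid at 0, 2, 5 and 10 ng per well in a 96-well plate, making up the difference with empty vector. The usual 5 ng is only borrowed from transactivation assays, and the evidence for needing it is slim, so I want my own comparison.

Each mix gets vehicle, obeticholic acid or lithocholic acid, my stand-in for a weak hit. I will dose the day after transfection, read a day later, and compare Renilla-normalized signals with their matching vehicle baselines. The lowest RXR amount that consistently reveals the weak agonist goes into every screening well.

I will save a little of each fraction for an empty VP16 control, retaining RXR, and describe hits as recruiting SRC1 with RXR present.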